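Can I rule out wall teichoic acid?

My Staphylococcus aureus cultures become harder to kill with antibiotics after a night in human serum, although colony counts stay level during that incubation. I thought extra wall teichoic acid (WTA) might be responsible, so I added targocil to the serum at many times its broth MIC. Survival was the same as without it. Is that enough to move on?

Best answer: Not yet, because you have not shown that WTA stopped accumulating. In serum, the export inhibitor targocil can leave D-alanylated WTA above broth levels even at 128 µg/ml. A broth MIC describes growing cells, and yours are not multiplying.

Inhibit the first enzyme, TarO, instead. Keep tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml) in separate cultures throughout the incubation. You need both because tunicamycin can also affect peptidoglycan. Run your targocil culture, exponential broth cells and a serum-only control alongside, using one serum batch, and check by plating that the doses are sublethal.

Extract WTA from equal cell numbers. Quantify polymer on a native polyacrylamide gel stained with alcian blue, and assay D-alanine enzymatically. For each, calculate (inhibitor − broth)/(serum − broth). Interpret survival only when both values are near zero, and otherwise change the dose or drug. Challenge every group in serum, and measure peptidoglycan before crediting WTA with any effect.

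Evidence for this difference between inhibitors is limited to one strain background, so let your own extracts decide.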